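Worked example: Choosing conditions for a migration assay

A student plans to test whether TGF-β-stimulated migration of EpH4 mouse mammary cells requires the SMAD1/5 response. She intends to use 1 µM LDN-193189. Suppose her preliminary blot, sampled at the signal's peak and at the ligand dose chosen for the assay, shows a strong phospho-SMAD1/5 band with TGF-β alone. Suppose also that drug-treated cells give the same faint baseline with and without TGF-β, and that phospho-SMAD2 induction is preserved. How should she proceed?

She should proceed with LDN-193189 alone. To see why, it helps to recall the circumstances in which that choice misleads.

In two other mammary lines, MDA-MB-231 and NMuMG, 1 µM LDN-193189 prevents BMP4 from inducing SMAD1/5 phosphorylation but only weakens the effect of TGF-β. An investigator who validates the drug with BMP4 may thus believe the arm is off while it is still signaling. In those lines the solution is to add a low dose of SB-431542, 0.25 µM and 0.125 µM respectively with 2 ng/ml TGF-β1. For a different line, the matter is decided by testing the inhibitor directly against TGF-β, and the student's blot is exactly that test. It is read in four steps.

First, establish that there was a response to inhibit. The strong band with TGF-β alone shows that the ligand is active, the cells respond and the antibody detects the signal.

Second, consider the timing. TGF-β-induced phospho-SMAD1/5 can fade without any drug, so an empty late lane says little. These samples come from the peak.

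Third, compare the two inhibitor-treated lanes, which carry the most weight. A residual response would appear as a stronger band in the lane that also received TGF-β. Here the two are equal. The faint band they share is present without added ligand and is therefore no evidence of induction.

Fourth, look at the other arm. Phospho-SMAD2 still rises, so the treatment has left that route available.

Under these conditions the single inhibitor leaves no detectable TGF-β-induced phospho-SMAD1/5, and a second drug would have no residual signal to remove. The student keeps the same cells and ligand dose, prepares vehicle and 1 µM LDN-193189 wells with and without TGF-β, and runs the migration assay as she intended.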